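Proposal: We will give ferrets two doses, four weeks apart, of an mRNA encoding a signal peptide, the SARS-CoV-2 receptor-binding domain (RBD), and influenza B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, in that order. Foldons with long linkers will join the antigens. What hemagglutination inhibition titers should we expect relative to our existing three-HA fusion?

Review: The addition moves a domain from the start of a chain into its interior. Some domains tolerate this badly, probably because they need a free end to fold and assemble, though that explanation is untested here.

The displaced domain is B HA. In mice, an upstream RBD can lower titers against both B and neighboring H3 while sparing H1, despite foldons and long linkers. I would suspect the same in ferrets, without predicting its size. You could then reject a workable combination because of its layout.

Keep B HA directly after the signal peptide and add the RBD at the C-terminus, giving B, H3, H1, RBD. Retain the foldons, which can be repeated but do not make positions equivalent. Confirm full-length secretion, then immunize alongside the three-HA fusion and measure titers against every strain. Including your original design as a third group should show whether ferrets share the penalty.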